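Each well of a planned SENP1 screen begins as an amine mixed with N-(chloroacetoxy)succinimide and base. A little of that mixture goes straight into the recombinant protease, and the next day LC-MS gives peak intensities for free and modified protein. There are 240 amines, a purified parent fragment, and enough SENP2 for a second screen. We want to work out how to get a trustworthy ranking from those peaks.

Most people would first add hydroxylamine to every reaction to destroy spare ester. Following the ingredients into the measurement shows why that can fail.

The readout is L = single-adduct intensity / total protein intensity. Nothing is purified, so hydroxylamine also meets the protein, and for some targets it drives the denominator towards noise. L alone does not reveal this loss. The mechanism is unsettled and close homologues can differ, so tolerance has to be measured for both proteases.

Four incubations separate the effects. DMSO sets the baseline, hydroxylamine alone isolates the quencher, quenched amine-free mixture represents the complete treatment, and unquenched amine-free mixture reveals acylation. Run these first under full assay conditions, recording absolute signal, mass and adducts.

Next, consider the cost of leaving the ester. With nominal fragment concentration C, ester equivalents E and fractional conversion f, mass balance gives:

Residual ester ≤ C × (E − f).

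At 50 µM and two equivalents, this ceiling is 50–100 µM. The actual damage appears in the blank as steps of about 76 Da. It follows that you should quench only where signal survives, and screen sensitive proteins unquenched if their blank remains mostly unmodified. If both conditions fail, lower E or purify.

Now mix 20 µL of 10 mM amine with 20 µL of 20 mM ester and 30 mM diisopropylethylamine, all in DMSO, alongside solvent-only and reagent-only wells. Measure f by LC-MS after an hour. Tolerant proteins get a separate, freshly quenched aliquot at the hydroxylamine level tested. Dilute 100-fold into 0.5–1 µM protein in 25 mM HEPES pH 7.5 and 50 mM NaCl, and read after 24 hours at 4 °C.

Select compounds whose L beats equimolar purified parent, excluding any that add more than once. Because treatment affects L, rank within each protein and quench condition. Because impurities, reactivity and lipophilicity also contribute, retest purified hits and examine selectivity separately in lysate.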